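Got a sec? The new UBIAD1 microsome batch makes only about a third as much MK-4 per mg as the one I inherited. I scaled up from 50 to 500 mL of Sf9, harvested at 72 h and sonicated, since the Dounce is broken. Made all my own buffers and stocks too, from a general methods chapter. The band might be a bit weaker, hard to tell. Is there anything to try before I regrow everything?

Yes, check your buffers and stocks first. A general recipe may omit the reductant that UBIAD1 needs, or include magnesium, which can suppress MK-4 formation in microsomes. Assay both batches side by side at equal protein, using your solutions and, if any survive, the inherited ones. If the old batch also drops in yours, the new microsomes may be fine. If the threefold gap persists in the same mix, look at the prep.

1. The solutions may be wrong. Compare your recipes with the original, including the storage buffer. I'd start with 100 mM Tris at pH 8.5, 1 to 5 mM fresh DTT and no added magnesium or EDTA, with fresh menadione kept dark and a trusted GGPP aliquot. Added magnesium helps with the shorter donors GPP and FPP, but GGPP can work best without it. Preparations differ, so check 0, 0.1, 1 and 10 mM magnesium chloride, and try pH 7 too. If the storage buffer is suspect, pellet an aliquot at 100,000 g for an hour and resuspend it in the original recipe.

2. There may be less UBIAD1 per mg. Larger cultures often suffer from poorer aeration or infection, and sonication brings other membranes into the fraction. A threefold difference is easy to miss on a blot, so run twofold dilutions of both batches together. Include the low-speed pellet if you kept it, and rehomogenise it if much of the band is there. If activity per unit of band matches, just use more protein.

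3. Sonication may have damaged the enzyme through heating or foaming. Similar band intensity with low activity after buffer exchange points to this, or to poorly folded protein from a late harvest. Neither is likely to be reversible.

A third of the activity is still usable if the signal is well above mock and linear with time and protein. Just keep each comparison within one batch.

If you do regrow, use titred virus, fill flasks no more than a third full, and compare 48 and 72 h harvests. Borrow a Dounce, or pass hypotonically swollen cells through a 25G needle on ice with protease inhibitors.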